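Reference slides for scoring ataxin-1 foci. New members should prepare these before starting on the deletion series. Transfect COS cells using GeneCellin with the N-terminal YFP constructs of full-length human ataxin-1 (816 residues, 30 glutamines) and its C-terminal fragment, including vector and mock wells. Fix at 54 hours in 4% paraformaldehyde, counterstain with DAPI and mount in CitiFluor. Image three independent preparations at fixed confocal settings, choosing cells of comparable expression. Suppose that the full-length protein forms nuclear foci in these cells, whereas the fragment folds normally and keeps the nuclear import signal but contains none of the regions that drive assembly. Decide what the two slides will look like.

The fragment keeps its import signal, so it should accumulate in the nucleus, but without the assembly regions it has nothing to gather it into foci. Since it folds normally, you have little reason to expect misfolded aggregates either.

I did consider whether YFP could cluster it, because COS cells can express very strongly by 54 hours. However, YFP dimerises only weakly, at roughly 100 µM, and pairing alone cannot build foci without further contacts. Your vector wells and matched expression cover this. A small fusion could also leak out through nuclear pores, but active import should outpace that, leaving at most a faint cytoplasmic signal.

Expect the full-length slide to show bright, rounded YFP foci of varying size and number within the DAPI-stained nuclei, over a dimmer nucleoplasm. The fragment slide should show smooth, diffuse nuclear fluorescence without foci, probably with darker nucleoli. YFP alone should fill both nucleus and cytoplasm, and mock cells should show essentially only DAPI. The two slides will serve as your positive and negative references as planned.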